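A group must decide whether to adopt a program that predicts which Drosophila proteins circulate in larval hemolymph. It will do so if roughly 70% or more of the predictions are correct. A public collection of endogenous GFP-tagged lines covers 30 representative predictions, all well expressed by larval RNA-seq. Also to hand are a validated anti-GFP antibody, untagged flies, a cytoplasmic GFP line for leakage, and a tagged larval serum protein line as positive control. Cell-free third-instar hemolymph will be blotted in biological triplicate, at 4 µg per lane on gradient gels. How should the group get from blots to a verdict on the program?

Each protein begins as a transcript, and good larval expression makes silent genes an unlikely source of blank lanes. It is then translated with GFP attached. Depending on its position, the tag may miss the secreted isoform, cause retention in the endoplasmic reticulum, or leave with a cleaved propeptide. In each case, the native protein could circulate while the blot shows nothing.

A fusion that reaches the hemolymph may bind target tissues, be cleared by nephrocytes, or enter a clot during collection. What remains shares the lane with the larval serum proteins, which dominate third-instar hemolymph. At tens of micrograms of protein per microliter, 4 µg represents roughly 0.1 µL. A 60 kDa fusion circulating at 1 nM would supply about 6 pg, which an ordinary blot could easily miss. The serum protein control, being orders of magnitude more abundant, would still look excellent.

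Protein can also arrive falsely from ruptured cells, but the cytoplasmic GFP line monitors that route, and untagged flies expose antibody cross-reactions. The remaining errors therefore run mainly one way: a clean band is good evidence, whereas a blank is ambiguous, even in triplicate. If the program were 85% correct and the assay detected 60% of circulating proteins, only about 15 of 30 lines would score, and a good program would be rejected.

The group should run the blots and treat the fraction with reproducible, plausibly sized bands above leakage as a lower estimate of accuracy. With 21 or more positives, it should adopt the program, accepting sampling uncertainty of about 16 percentage points. With fewer, it should first blot around ten similarly tagged proteins independently known to circulate at modest or low abundance. If nearly all appear, a count well below 21 supports rejection, while a near miss remains borderline. If many are missed, the blanks must be reported as unresolved, and these blots cannot justify rejecting the program.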